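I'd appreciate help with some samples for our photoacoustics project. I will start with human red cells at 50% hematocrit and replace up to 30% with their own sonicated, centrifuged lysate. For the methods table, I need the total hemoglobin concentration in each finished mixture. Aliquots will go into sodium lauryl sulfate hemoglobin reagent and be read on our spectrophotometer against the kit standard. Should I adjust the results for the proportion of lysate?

No, use the results as they come. The trouble with these mixtures arises when hemoglobin is estimated from their near-infrared photoacoustic amplitude, which follows the intact cells and falls as spun lysate is added. Your reagent lyses every cell before the reading. It therefore counts all the hemoglobin in the aliquot, whether that began inside a cell or in solution.

Mix each tube gently but thoroughly just before sampling, since settled cells will give an unrepresentative aliquot. Add the specified volume to the reagent, wait the kit's stated time and check that the solution is clear. Read at the recommended wavelength against a reagent blank, treating the standard identically. Calculate concentration as the standard's concentration multiplied by sample absorbance over standard absorbance, allowing for any extra dilution needed to stay in the linear range. Run duplicates and include the starting suspension.

If a mixture comes out lower than the starting suspension, it really contains less hemoglobin per volume. Put the measured concentrations in your table without adjustment.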